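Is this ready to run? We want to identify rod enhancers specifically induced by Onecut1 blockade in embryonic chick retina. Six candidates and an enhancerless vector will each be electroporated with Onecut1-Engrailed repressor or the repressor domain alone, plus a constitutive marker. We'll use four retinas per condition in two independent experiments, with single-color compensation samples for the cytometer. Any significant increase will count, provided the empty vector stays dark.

Spillover between channels would be many people's first concern, but your single-color samples let you correct for that.

The weak point is that your check for general effects has almost no activity of its own. When a treatment boosts things that are already working, something silent can stay silent and give false reassurance. Your empty vector can remain below 0.1% positive under both effectors while the fusion raises even unrelated enhancers about 2- to 4-fold. That rise may reflect nonspecific activation or more differentiation, and the repressor-only arm doesn't remove it. You could therefore declare most of the six specific when they are merely following the crowd.

So it needs one addition. Clone an enhancer from an unrelated retinal cell type, such as a bipolar-cell enhancer, into the same backbone, and make sure it gives countable signal at harvest. Run it under both effectors with your planned replication, keeping the empty vector to measure leakiness. For each reporter, divide the mean percentage of marked cells that are positive with the fusion by the mean with the repressor alone. Accept a candidate only if it rises significantly and its fold change clearly exceeds the bipolar enhancer's in both experiments.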